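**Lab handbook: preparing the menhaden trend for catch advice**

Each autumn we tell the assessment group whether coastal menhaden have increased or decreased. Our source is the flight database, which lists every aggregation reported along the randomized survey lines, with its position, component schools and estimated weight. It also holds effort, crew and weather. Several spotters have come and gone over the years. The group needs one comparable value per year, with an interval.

1. **Plot school totals and weight totals by equal-width distance band, annually and pooled.** Crews may subdivide close aggregations and consolidate far ones. Sighting counts then suggest fading detection, whereas totals are unaffected.

2. **Bootstrap the lines.** A handful of heavy aggregations can disguise real losses.

3. **Use a strip wherever totals remain even.** Density equals enclosed weight over (2 × half-width × length searched). A detection function, even one allowing for size, would inflate it, and changing crew habits could turn that inflation into a false trend. If totals fall away, tighten the strip or model single-school detection.

4. **Recalculate with smaller widths.** Disagreement casts doubt on the chosen boundary.

5. **Standardize for crew and weather, since both affect what gets recorded.** After calibrating spotters against each other, fit log-link models for weight per sighting (gamma) and sighting count (Tweedie, offset by log effort and log spotter efficiency). Multiply predictions at common conditions and sum with area weights, carrying both uncertainties forward.

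6. **Label the series as relative.** Even totals do not reveal how many schools stayed submerged.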